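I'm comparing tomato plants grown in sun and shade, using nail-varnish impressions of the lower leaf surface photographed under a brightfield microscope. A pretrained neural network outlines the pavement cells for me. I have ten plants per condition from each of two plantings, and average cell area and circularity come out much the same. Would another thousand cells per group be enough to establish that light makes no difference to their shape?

Another thousand would pass through the same filter. Automated outlining can overlook or fragment the largest, waviest cells, so whichever group has more of them looks deceptively like the other. The limited evidence comes from stained Arabidopsis, which means you must measure the problem in your own impressions.

Put your effort into cells the network did not select. Have someone code the filenames, rule a line from corner to corner of each photograph, and outline in ImageJ every whole, sharply focused cell it touches. Collect 60 to over 100 cells per condition per planting, spread across all ten plants. Obtain area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).

Next, superimpose the network's outlines and count its failures in each group. Ask whether the missed cells in your traced set are larger or less circular than the detected ones, since the line's own preference for large cells confounds a simple comparison of methods.

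Finally, estimate shade minus sun both ways from plant means. Trust the tracings if detection varies with shape or the answers conflict. Their confidence interval must exclude a meaningful difference before you call the shapes equivalent.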